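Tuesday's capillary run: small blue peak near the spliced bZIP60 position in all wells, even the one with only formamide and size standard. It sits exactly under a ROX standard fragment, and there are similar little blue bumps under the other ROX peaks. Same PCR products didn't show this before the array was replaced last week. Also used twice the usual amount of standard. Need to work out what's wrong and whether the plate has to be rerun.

This is almost certainly pull-up from ROX into the blue channel. It appears without any PCR product and under the other ROX peaks too, so it isn't spliced bZIP60 or PCR contamination. There are two likely contributors, and I may have both.

- The spectral calibration probably no longer fits after the array change. I need to check that both spatial and spectral calibrations were done afterwards, and that the run used the right dye set. If in doubt, I'll redo the spatial, then the spectral with fresh matrix standard.
- Doubling the standard makes any bleed-through bigger, and saturated ROX peaks cause pull-up even with a good calibration. Going back to the usual amount fixes that part.

The quickest check is Tuesday's raw data. Off-scale or flat-topped ROX peaks point to overload, while on-scale peaks with blue bumps at a steady percentage of their height point to calibration. To confirm, I'll run formamide blanks with normal and double standard before and after recalibrating. If the bumps survive at the normal amount, I'll try fresh polymer and buffer, reseat the array and then call service about the optics.

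Whether to rerun depends on the well.

- If the real spliced peak is clearly resolved from the bump and sizing passed, the result stands.
- If they overlap but the spliced peak dwarfs the bump, it's fine for a yes or no call.
- Untreated, weakly induced and other low-signal wells need rerunning, as does any overlapping peak I want to quantify. Subtracting the blank is unreliable because pull-up varies between capillaries.

Since the bump is near the peak I'm measuring, the simplest course is to rerun the whole plate once the blank is clean. The PCRs don't need repeating, but I'll replate the stored products in fresh formamide with the usual amount of standard, denature for 3 minutes at 95°C and chill. Reinjecting the old plate would keep the excess ROX. A standard-only well stays on every future plate.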